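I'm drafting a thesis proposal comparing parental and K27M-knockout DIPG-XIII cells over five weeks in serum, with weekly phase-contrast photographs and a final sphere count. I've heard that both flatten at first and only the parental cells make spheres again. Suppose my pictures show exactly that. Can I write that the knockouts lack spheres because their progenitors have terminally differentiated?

Your pictures would not establish that. You have the pattern right: both cultures attach, and after two to three weeks of increased death, only the parental cells regrow spheres. Week five is a good time to count. You can also say outright that K27M keeps some cells of this line in a progenitor state despite serum.

However, knockout progenitors that died or simply stopped dividing would leave a flask just as free of spheres as ones that differentiated. Write that "K27M is required for sphere regrowth in serum," and list all three fates as possibilities.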